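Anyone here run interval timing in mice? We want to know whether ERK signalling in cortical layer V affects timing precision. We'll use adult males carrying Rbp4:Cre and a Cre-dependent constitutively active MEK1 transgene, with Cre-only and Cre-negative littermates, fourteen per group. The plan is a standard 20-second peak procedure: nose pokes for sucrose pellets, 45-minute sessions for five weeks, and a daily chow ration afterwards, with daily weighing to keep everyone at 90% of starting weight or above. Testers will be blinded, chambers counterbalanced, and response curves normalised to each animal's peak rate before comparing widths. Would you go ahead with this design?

Rbp4:Cre is there to reach layer V, but where else might it switch on MEK1? Rbp4 encodes a retinol carrier made chiefly in liver and also in fat. A transgenic driver need not copy that pattern, but neither does its cortical reputation exclude recombination in peripheral or subcortical tissue. Even brief developmental Cre expression could leave MEK1 permanently active in cells governing metabolism or appetite.

What does the chow ration do besides make mice work? It imposes a long daily fast for five weeks. ERK signalling influences glucose and fat handling, so animals that look healthy when freely fed could tolerate this poorly. The 90% floor offers some protection, but weighing cannot detect hypoglycaemia before a meal, and equal percentage loss need not produce equal hunger if body composition differs.

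The sucrose pellets are also a sugar load, so their value and the onset of satiety could vary by genotype. Would normalising to peak rate remove that? It corrects curve height, but motivation also shifts when a mouse starts and stops poking. That changes width, which is your measure of precision.

Do the controls help? Cre-only littermates cover Cre toxicity and insertion effects, while blinding and counterbalancing deal with handling and chamber differences. Nose pokes demand little dexterity, which reduces concern about corticospinal effects. However, neither control group has activated MEK1 anywhere, so neither separates a cortical effect from a metabolic one. This remains a risk rather than a known defect, but it could both harm the animals and mimic your result.

Before committing the full cohort, I would put a few mice of each genotype through two weeks of the intended ration, following weight, condition, pre-meal glucose and progressive-ratio responding for sucrose, with immediate refeeding for lethargy or low glucose. If the groups are comparable, proceed as designed. If the MEK1 animals diverge, switch to cortical delivery of a Cre-dependent MEK1 virus in Rbp4:Cre adults before starting timing sessions.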